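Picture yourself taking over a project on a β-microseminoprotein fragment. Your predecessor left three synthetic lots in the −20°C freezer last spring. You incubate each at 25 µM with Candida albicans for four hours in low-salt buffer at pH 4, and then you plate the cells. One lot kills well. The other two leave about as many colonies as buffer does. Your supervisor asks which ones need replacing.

Most of you would reorder those two. But stored peptide can be intact and silent, probably because it has bound trace calcium, which a calcium-free acidic buffer does not reliably remove. Your good lot cannot reveal that. So premix each suspect lot with equimolar EDTA, 25 µM each, and repeat. Count survivors against EDTA alone, because the chelator can itself inhibit fungi. If killing returns, keep the lot and label it as needing EDTA. Replace it only after repeated failures, including at twofold EDTA, while active peptide kills and EDTA alone does not.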